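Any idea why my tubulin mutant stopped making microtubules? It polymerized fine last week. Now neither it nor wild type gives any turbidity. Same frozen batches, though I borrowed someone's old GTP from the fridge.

It's most likely the borrowed GTP. It hydrolyzes in solution in the fridge, and the resulting GDP inhibits assembly. Wild type failing too points to something shared.

Make a fresh 100 mM stock, adjusted to about pH 7, or use an unopened commercial solution. Test wild type with 1 mM fresh versus borrowed GTP at 37 °C, at last week's protein concentration. If only the fresh one works, you have your answer. Keep the new stock in single-use aliquots at −20 °C or below.

If both stay flat, check these in order:

- The reaction may be too cool. Prewarm the reader and plate, since a few degrees can slow nucleation considerably.
- The buffer may be wrong. Remake it, typically as 80 mM PIPES at pH 6.8 with 1 mM magnesium chloride and 1 mM EGTA, plus any glycerol you used before.
- The tubulin may have suffered during storage or thawing. Thaw untouched aliquots quickly, put them on ice, spin cold and remeasure the supernatant, since losses can leave you below the critical concentration.

As a last check, add 10 µM paclitaxel to wild type and look for microtubules by pelleting or negative stain. If there are none even with fresh reagents, it's time for a new prep.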